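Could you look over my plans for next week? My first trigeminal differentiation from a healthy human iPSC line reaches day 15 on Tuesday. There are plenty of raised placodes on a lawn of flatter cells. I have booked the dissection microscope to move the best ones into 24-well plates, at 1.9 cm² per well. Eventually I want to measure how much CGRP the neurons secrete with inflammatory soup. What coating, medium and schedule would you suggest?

Skip the dissection and keep that lawn. It seems to hold the neurons in a CGRP-producing fate, whereas placodes moved alone mature into mostly non-peptidergic cells.

On Tuesday, coat your wells with Matrigel. Release everything in the dish with Accutase, checking visually as you work it gently into single cells. Count them all and dispense 380,000 per well, which is 200,000/cm². Your medium should contain 2 µM forskolin, 20 ng/mL BDNF, 0.2 mM ascorbic acid, N2 and B27 without vitamin A.

Over the following weeks the wells will look untidy. Resist adding an antimitotic unless you have tried it on spare wells first.

On day 55 or later, stain for CGRP and a neuronal marker. Collect supernatants after 24 hours in soup or vehicle, both with equal forskolin, and use four hours in 80 mM KCl to confirm secretion. Soup should give about triple the vehicle level or somewhat more. Experience with this protocol is still narrow, so treat this batch as a test of your line.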